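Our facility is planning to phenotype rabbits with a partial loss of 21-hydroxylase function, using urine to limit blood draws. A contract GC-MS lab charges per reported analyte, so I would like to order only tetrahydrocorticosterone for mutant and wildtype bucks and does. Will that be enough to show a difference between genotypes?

Pay for a small, broad pilot before narrowing the order. In a humanized mouse model of this deficiency, tetrahydrocorticosterone can be below detection in healthy males, so the assay then separates genotypes only in females. The reason is unknown. A tetrahydroprogesterone with three extra hydroxyl groups rises in mutant mice of either sex. Rabbits may behave differently, but you risk paying for uninformative results from every buck.

Send 24-hour urine, stored at −80 °C, from three or four rabbits per genotype and sex at your intended age. Request full scans normalized to creatinine. Name the hydroxylated progesterone metabolite as your first candidate, with its structure tentative, and also ask for pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone. Compare bucks with bucks and does with does, discarding tetrahydrocorticosterone for any sex whose controls read blank.

Order a conventional marker if it discriminates equally well and has an authentic standard. If only the candidate succeeds, confirm it in new rabbits and order that. If all fail, search the scans for other peaks enriched in mutants or switch to plasma progesterone.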